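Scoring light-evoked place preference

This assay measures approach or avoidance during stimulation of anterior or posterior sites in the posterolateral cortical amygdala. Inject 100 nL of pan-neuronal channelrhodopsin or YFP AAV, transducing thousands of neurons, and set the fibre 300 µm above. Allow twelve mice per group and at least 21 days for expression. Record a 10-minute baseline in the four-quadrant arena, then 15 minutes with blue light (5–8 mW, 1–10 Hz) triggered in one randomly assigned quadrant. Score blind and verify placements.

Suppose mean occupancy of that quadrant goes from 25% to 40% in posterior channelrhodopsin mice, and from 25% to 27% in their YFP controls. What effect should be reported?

The comparison that matters is how much more the channelrhodopsin mice changed than their controls. Visible light, slight tissue warming or drifting exploration could each shift occupancy, but the YFP mice share all of these and gained only 2 percentage points, against 15 with channelrhodopsin. Both groups also started at chance in a randomly assigned quadrant.

One concern is that synchronously driving thousands of neurons could produce behaviour that a smaller, odour-evoked ensemble would not. That would matter if you claimed that odours normally produce attraction this way. Your assay asks what stimulating this site does, however, and even a very unnatural activity pattern leaves that measurement valid.

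Stimulation could also raise occupancy by slowing the mice whenever they enter the quadrant. To explain the whole effect, it would have to hold them there for about two extra minutes of the fifteen. Nothing given suggests such arrest, and it would be evident as reduced speed or immobility in the tracking you already collect.

I would report that posterior stimulation produced a real-time place preference, scored as approach, of 13 percentage points relative to YFP controls: (40 − 25) − (27 − 25). Give both groups' baseline and stimulation values, with a confidence interval calculated from the per-mouse changes. This supports the conclusion that activating the posterior posterolateral cortical amygdala is sufficient to drive preference under these conditions.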